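Petals from Arabidopsis buds dosed repeatedly with potassium iodide glow more brightly in a stain for superoxide. The iodide is meant to remove a different oxidant, hydrogen peroxide, and nobody knows why superoxide rises. A change in petal cell shape could therefore be due to either.

Cancer cells given atirmociclib, an inhibitor of the cell-cycle enzyme CDK4, lose proliferation proteins at moderate doses. At high doses several return, although growth remains blocked. The drug probably reaches related enzymes and halts cells at a stage rich in those proteins.

These cases share a pattern, though no known mechanism: a treatment changes more than its label promises, and the measurement cannot separate the changes.

**Worked case**

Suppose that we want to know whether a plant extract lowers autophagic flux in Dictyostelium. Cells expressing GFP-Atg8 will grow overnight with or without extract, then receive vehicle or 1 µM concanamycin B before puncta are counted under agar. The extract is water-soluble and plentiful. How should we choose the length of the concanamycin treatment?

The puncta count, like petal shape, has more than one possible source, because the reporter also labels aggregates and other membranes. Lengthening the treatment resembles raising the atirmociclib dose: long exposures can shift counts without autophagy, probably by disturbing other processes. Added puncta could make extract-treated cells appear to retain flux that they have lost.

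With no identified second product to stain for, we need cells in which autophagy cannot contribute. Run an atg1 knockout bearing the same reporter beside wild type, with and without extract. Compare drug with vehicle every 30 minutes for two hours, checking neutralization in parallel cells loaded with FITC- and TRITC-dextran. The window opens when lysosomes are impaired and wild-type puncta reproducibly rise. It closes when the knockout starts responding. Use one time that falls inside it under both conditions, accepting submaximal accumulation.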